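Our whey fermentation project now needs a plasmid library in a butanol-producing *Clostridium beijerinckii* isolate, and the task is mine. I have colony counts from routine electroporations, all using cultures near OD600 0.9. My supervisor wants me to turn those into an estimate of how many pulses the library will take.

These counts arise from cells that admit DNA, survive and grow, so they partly reflect the culture's age. Simply extrapolating could lock in a poor yield. In *C. acetobutylicum*, harvesting at OD600 0.2–0.25, with fivefold more culture and two washes, can improve efficiency by orders of magnitude. Results vary across labs, though, and my species differs. I will compare harvests at 0.2, 0.5 and 0.9, washing each twice and equalising final cell concentration and recovery time. Then I will budget pulses from the best reproducible efficiency.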